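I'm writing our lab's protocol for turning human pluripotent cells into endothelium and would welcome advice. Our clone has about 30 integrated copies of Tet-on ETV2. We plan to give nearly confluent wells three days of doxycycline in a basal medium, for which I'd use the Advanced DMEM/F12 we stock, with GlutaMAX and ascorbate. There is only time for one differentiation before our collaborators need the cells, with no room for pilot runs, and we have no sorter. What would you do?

Buy ordinary DMEM/F12 for the induction. The mixture you describe is LaSR, in which a high-copy clone may yield only around 30% CD31+CD144+ cells, whereas unsupplemented DMEM/F12 delivers more than 95%. Despite being called basal, the Advanced version includes insulin. Insulin lowers purity when added to plain medium, although how much of that gap it explains is unknown.

With one attempt available, follow this plan.

1. Put 2 million dissociated cells into each Matrigel-coated well of a six-well plate, in mTeSR with 10 µM Y-27632.
2. Rinse the nearly confluent wells 24 hours later, and add plain DMEM/F12 with 1 µg/mL doxycycline. Use no serum or growth factors, and omit ITS and standard B-27 as a precaution.
3. Renew this daily, and detach the cells with Accutase after 72 hours.
4. Make up for the drop in numbers by plating about 30,000/cm² on collagen IV, in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2.

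Feed once the next day, and hand the cells over after the second day of expansion.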